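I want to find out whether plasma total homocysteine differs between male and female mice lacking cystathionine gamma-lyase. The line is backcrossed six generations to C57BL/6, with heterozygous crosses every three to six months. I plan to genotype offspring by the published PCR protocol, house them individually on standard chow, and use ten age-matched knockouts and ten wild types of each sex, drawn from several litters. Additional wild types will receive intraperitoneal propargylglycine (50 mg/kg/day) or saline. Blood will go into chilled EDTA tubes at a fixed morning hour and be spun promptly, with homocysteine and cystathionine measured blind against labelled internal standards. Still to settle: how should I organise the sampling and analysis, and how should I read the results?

If I imagine ending up with a false sex difference, I first suspect that some supposed knockouts were heterozygotes, which clean PCR controls would not reveal after a sample swap. To create a large difference, though, several errors would have to fall in one sex. They would also be visible, because true knockouts accumulate cystathionine markedly, and it is being measured in every mouse. That makes hidden misgenotyping unlikely, and I would simply retype any discordant animal.

Next I think about what internal standards cannot see, namely changes before they are added. Blood cells release homocysteine, but chilling and prompt spinning make that negligible beside the elevation expected in knockouts. Recent feeding also shifts homocysteine, although a fixed hour and equal food access should keep that from tracking sex.

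The design therefore looks sound. I would interleave sexes and genotypes across collection days and assay batches, use one bleeding method, and sample at a fixed interval after the last injection. I would add labelled standard before disulfide reduction, so that the result is total homocysteine, and dilute any samples above the calibration range. I would analyse log concentrations by sex, genotype and their interaction, accounting for litter, and report the female-to-male ratio in knockouts with its confidence interval.

I expect both metabolites to rise in knockouts. A sex difference among them answers the main question, while an interaction shows that losing CGL affects the sexes differently. I would analyse propargylglycine against saline separately. A matching pattern would be supportive, but a mismatch would not overturn the genetic result, since inhibition is shorter, incomplete and imperfectly selective.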